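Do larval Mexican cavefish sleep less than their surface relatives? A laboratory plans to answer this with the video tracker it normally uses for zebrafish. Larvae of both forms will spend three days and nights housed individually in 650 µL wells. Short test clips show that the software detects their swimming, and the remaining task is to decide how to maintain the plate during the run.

Start with a well of volume V containing an amount of salt S. After a fraction f evaporates, concentration goes from S/V to S/[V(1 − f)]. Losing a tenth therefore raises it about 11%, and losing a fifth raises it 25%. Adding water restores S/V at once. Daily refilling thus produces a sawtooth in salinity, to which the two forms might respond differently.

Flattening that sawtooth requires f to stay near zero, which means sealing. Fill to the brim, wipe the rims dry, and press optical qPCR adhesive film around each well. Calibrate detection through it in light and dark, then leave it closed. Because bubbles can mislead the tracker, load surplus larvae and drop every well with trapped air or leakage, checking before and after recording.

Zebrafish aged four to seven days show no evident harm from sealing and reportedly stay active longer, although the salt explanation is untested. Tolerance in cavefish cannot be assumed. First compare sealed and refilled siblings of each form, and adopt the film only if health and final-day activity hold up.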